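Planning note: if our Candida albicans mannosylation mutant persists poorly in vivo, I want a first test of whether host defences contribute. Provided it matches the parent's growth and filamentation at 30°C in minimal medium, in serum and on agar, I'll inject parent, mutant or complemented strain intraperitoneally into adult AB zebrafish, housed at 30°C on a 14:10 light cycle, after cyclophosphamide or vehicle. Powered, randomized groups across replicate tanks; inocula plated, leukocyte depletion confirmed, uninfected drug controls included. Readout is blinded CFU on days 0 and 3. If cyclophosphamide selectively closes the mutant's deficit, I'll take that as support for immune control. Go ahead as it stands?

What else could make the gap close under cyclophosphamide? I should start with the strains, since Candida deletions often come from auxotrophic parents, and a relocated marker such as URA3 can reduce fitness independently of the intended mutation. But I am requiring matched growth in minimal medium and matched filamentation, and I have the complemented strain. A leftover nutritional defect would also be unlikely to disappear just because leukocytes did. Those checks run at the temperature of the fish, so heat sensitivity of a weakened wall is covered too.

Mannosylation mutants can clump, and a clump plates as one colony. That could imitate poor persistence, but plated inocula and day 0 recovery give each strain its own baseline. Any steady counting bias should also appear in both the drug and vehicle arms, and so drop out of the comparison I care about.

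Cyclophosphamide is a prodrug whose metabolites injure dividing tissues generally, and I cannot assume a mouse regimen works in fish. Confirming depletion settles whether it is active, and the uninfected controls will expose overt toxicity. If those metabolites harmed the fungus, I would expect the wall mutant to suffer more, widening the gap. Tissue injury might favour it in some other way, which limits how precisely I can name the mechanism, but I am only claiming support for immune control.

The AB line is not isogenic, and colonies can carry silent microsporidia or mycobacteria that flare under immunosuppression. Over this short experiment, with randomization across replicate tanks, that should mostly add noise rather than rescue one fungal strain.

None of these gives me a convincing route to a false positive, and I am reasonably sure the design answers a first question. I will go ahead as written, testing the interaction between strain and treatment on the change in log CFU. If the mutant gains more from depletion than both parent and complement, I will read that as evidence that host defences contribute.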